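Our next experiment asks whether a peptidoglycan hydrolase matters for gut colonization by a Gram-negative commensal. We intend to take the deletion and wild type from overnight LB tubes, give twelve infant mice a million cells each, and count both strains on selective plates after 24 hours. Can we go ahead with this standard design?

One thing catches my eye: the cells spend hours in conditions that could obscure the deletion's effect, and physiological states often outlive their causes. Mouse geneticists meet this when earlier dietary vitamin A leaves a target protein abundant weeks after its receptor is deleted, possibly because existing protein lingers.

Here the prior condition is stationary phase. If your mutant is deformed only while growing, it will enter the gut looking normal, and you could wrongly write off the hydrolase.

Overnight inocula can conceal large defects in envelope mutants, though we don't know how widely. Before proceeding, add an arm with both strains in exponential phase. Check shapes in the actual inocula, match doses by plating, and calculate competitive indices from each arm's own input ratio. Call the enzyme's contribution small only if both arms come out near one.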